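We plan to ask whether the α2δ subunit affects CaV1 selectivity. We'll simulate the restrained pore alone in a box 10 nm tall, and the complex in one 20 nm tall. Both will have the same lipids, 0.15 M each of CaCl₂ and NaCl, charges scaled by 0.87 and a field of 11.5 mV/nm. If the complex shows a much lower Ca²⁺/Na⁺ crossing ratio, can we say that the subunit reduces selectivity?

Your two systems share an input setting, but that doesn't guarantee that they feel the same driving force. Whenever rival processes face unequal barriers, a change of force can shift their balance, and the shift gets credited to whatever difference the experimenter intended.

The voltage in a periodic simulation is the field times the whole box height, times the charge-scaling factor. Your pore alone will feel 100 mV, and your complex 200 mV, nearly all of it across the membrane. At the higher value sodium is much less effectively excluded, probably because the calcium block is weakened or more easily evaded. An entirely inert subunit could therefore appear to destroy selectivity.

So no, that result wouldn't support the claim. Voltage alone takes this pore from approximately 35 calcium ions per sodium at 100 mV to approximately one at 200 mV. Reduce the field for the complex to 5.75 mV/nm, which puts both systems at 100 mV, and recheck using the equilibrated box heights. Run replicates totalling at least several tens of microseconds each, and compare the ratios with their counting intervals. With so few sodium crossings only a large difference will be detectable, but one that persists at matched voltage would be evidence about the subunit.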